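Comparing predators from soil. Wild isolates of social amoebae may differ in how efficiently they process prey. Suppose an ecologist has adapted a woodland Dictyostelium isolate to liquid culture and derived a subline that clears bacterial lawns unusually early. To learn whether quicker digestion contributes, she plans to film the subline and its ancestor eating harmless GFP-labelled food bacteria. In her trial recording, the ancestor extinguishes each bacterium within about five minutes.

Standard practice is to assay young, sparse cultures, but an ancestor this quick leaves only a few frames in which the subline could outperform it. A real advantage may go unnoticed. The most useful preparation is to find conditions in which the ancestor digests slowly yet eats normally.

Dense growth is worth trying, as it can slow destruction severalfold in laboratory Dictyostelium. The evidence covers just one amoeba background and one prey strain, so a wild isolate needs its own calibration. Film the ancestor alone after growth to 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Settle on the first density in that series at which half the prey remain fluorescent for 15–20 minutes and locomotion and ingestion are unaffected. If none qualifies, this way of slowing the cells does not suit the isolate.

Next, bring both populations to the chosen density by inoculating each at the target divided by 2^(growth time/doubling time). Close matching is essential, since an overgrown ancestor would hand the subline a spurious lead. Compare fluorescence survival curves side by side over independent experiments, verify similar uptake, and describe any advantage as a property of densely grown cells.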